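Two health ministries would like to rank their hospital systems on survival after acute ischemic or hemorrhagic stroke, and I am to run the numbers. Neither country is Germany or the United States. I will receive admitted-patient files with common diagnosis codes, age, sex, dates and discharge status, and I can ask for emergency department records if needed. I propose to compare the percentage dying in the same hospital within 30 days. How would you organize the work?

Begin by asking each ministry where it records a patient who dies before admission. Leaving such deaths out lowers measured mortality and penalizes the country that includes them. This is known to distort German and U.S. heart attack comparisons. For your stroke data it is a risk of unknown size, which may depend on admission practices and how quickly patients die.

Since a ranking is at stake, compare the shares of deaths occurring on the arrival date, and count unadmitted stroke deaths in a sample of each country's emergency records.

Where deaths are missing, obtain E, the unadmitted emergency deaths with stroke listed first. With D inpatient deaths among N cases, calculate (D + E)/(N + E). As a sensitivity analysis, remove same-day stays and their deaths from both inpatient files, remembering that this could hide differences in early care. Don't assume the two corrections will agree for stroke. Standardize every version by age and sex.

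If both countries capture early deaths alike, or almost none are missing, keep your percentage. Otherwise, correct it before ranking, and report all three ratios.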